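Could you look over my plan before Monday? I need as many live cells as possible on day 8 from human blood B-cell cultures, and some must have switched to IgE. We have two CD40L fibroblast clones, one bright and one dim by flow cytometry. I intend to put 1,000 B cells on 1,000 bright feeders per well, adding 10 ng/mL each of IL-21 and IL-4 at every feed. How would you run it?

Change to the dim clone and plate about 4,000 feeders per well. You need IL-4 for IgE, but it reduces survival and expansion alongside IL-21, especially when each feeder carries a lot of CD40L. Feeder number is a separate matter, and plentiful dim cells support much better growth than sparse ones.

Next, cut back the IL-4, since even 1 ng/mL can cost you cells. Try 0, 0.1, 0.3 and 1 ng/mL at seeding only. Keep IL-21 at 10 ng/mL and make it the sole cytokine in later feeds.

Run that series on the bright clone too, at matched density, with randomised replicates from several donors. Bright and dim are relative, and this advice rests on very few clones. On day 8, measure live B-cell number, viability and IgE, and compare the clones within each dose. The zero wells show what switching is costing you.

Take the lowest dose that gives enough IgE and confirm it in fresh donors. For any plates grown purely for cell numbers, leave IL-4 out.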